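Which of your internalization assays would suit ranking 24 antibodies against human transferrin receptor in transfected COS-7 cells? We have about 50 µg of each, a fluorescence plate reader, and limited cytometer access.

I'd use a pH-sensitive dye, such as pHrodo Red, on an anti-Fc Fab secondary, read on your plate reader. It brightens in acidic endosomes, needs only a few micrograms of each antibody, and avoids 24 conjugations.

Transfect one batch of cells and replate at about 15,000 per well in black, clear-bottom 96-well plates. Premix each antibody with a threefold molar excess of species-matched Fab, then add at 3, 10 and 30 nM in triplicate in phenol red-free medium. Read at one, four and eight hours. Include an isotype control, Fab alone, and a known internalizer such as OKT9 with its matching Fab. Run mock-transfected cells too, because COS-7 has monkey transferrin receptor that may cross-react.

The signal reflects binding and acidic accumulation, so it can underrate antibodies that recycle quickly. Normalize to surface binding measured on a cold plate, and save the cytometer for confirming your best five or six by direct labeling and surface quenching.

If the signal is too weak, or you want recycling antibodies for brain delivery, use an ordinary fluorescent Fab and measure what resists an acid wash after 15 to 30 minutes. For ADC candidates, a toxin-conjugated secondary with a three-day viability readout is more relevant.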